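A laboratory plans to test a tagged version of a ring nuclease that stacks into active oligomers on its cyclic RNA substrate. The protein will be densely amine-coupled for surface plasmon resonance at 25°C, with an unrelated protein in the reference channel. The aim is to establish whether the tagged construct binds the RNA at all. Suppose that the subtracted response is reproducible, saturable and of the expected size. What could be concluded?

The decay of such a response pools every way in which ligand can leave, and treating a pooled loss as one process overstates that process. On this crowded surface, adjacent protomers probably assemble and cleave the RNA. Product release would then be read as dissociation, making binding seem much weaker than it is. Measuring intrinsic affinity would call for lowering the density to a KD plateau and checking a non-cleavable analogue.

This laboratory, however, asks only whether binding occurs. Cleavage may well shorten the ligand's stay, but the enzyme must bind RNA before cutting it, so turnover cannot produce a positive result from a protein that does not bind. The dense surface is suitable, and its larger signal helps. Run the experiment as planned and, given that response, report that the tagged construct binds its substrate.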